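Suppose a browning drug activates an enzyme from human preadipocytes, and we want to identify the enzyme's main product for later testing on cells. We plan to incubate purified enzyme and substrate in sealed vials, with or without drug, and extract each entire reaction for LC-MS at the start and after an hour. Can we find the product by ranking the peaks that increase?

In living cells, change in pool = synthesis + uptake − consumption − export. This is why a browning metabolite can fall inside treated preadipocytes while rising in their medium, escaping a search for cellular increases.

Here the whole vial is extracted and there are no cells. Neither secretion nor leakage can remove anything from the sample, so the transport terms vanish. Change in amount then equals net formation, which is positive for the product and greater with the activated enzyme. Rank peaks by their increase over the hour, and identify those that rise most with drug.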